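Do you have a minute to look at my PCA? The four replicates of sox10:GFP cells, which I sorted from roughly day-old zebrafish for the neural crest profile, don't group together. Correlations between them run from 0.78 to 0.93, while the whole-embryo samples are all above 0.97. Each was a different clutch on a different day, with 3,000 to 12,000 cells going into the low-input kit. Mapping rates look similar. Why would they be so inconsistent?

My first suspect is the low, uneven input. A few thousand sorted cells give little RNA, so the smaller samples lose transcripts and amplify noise, even with normal mapping rates. I haven't seen the plot, but colour it by cell number, genes detected and duplication rate. If those track PC1, and correlations recover among well-expressed genes, that's your answer. Next time, sort a fixed number, ideally 10,000, straight into lysis buffer and prepare all libraries together with the same cycle number.

Next is a varying mix of cells. At this age sox10:GFP also labels otic epithelium and, in some lines, muscle, and the crest itself changes quickly, so small shifts in gate or stage matter. Check the PC loadings for crestin and foxd3, pigment genes such as mitfa and dct, otic oc90 and muscle myosins. If these dominate, stage by morphology and reuse the same gates with a GFP-negative control.

Dissociation stress is third, and shows up as fosab, jun and heat shock genes. Standardise the digest time, add a viability dye and keep cells cold afterwards.

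Whole embryos escape most of this, so they will usually correlate better. Your current data may still give a good profile if you filter low counts and crest markers are enriched in all four. Drop a replicate only if it fails independent QC.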